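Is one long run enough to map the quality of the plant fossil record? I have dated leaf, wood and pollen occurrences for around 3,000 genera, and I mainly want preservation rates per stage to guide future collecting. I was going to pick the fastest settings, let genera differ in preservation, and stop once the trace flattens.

No. In PyRate your plan means Gibbs sampling plus -mG, which can produce flat traces at very different preservation rates in different replicates. One run would hide that, and could misdirect your collecting.

Turn -mG off, and Gibbs should track standard Metropolis-Hastings almost exactly. Test this on a few hundred genera, since experience with the problem comes from marine data. Then run ten age-randomised replicates and check that every stage agrees before merging them.

If differences among genera matter to you, fit -mG to smaller groups using Metropolis-Hastings.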